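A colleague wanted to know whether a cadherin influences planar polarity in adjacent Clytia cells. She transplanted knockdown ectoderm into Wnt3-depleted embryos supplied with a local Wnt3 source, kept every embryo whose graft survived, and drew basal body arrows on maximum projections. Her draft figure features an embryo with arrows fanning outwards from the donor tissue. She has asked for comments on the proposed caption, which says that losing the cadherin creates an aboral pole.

The caption is premature, because a poorly integrated graft can create that fan with the cadherin intact, and projections hide protrusion. Have someone score actin in three dimensions in uncompressed embryos, without seeing the arrows. They should flag bulges, rosettes and smooth borders encircled by elongated cells, and tally these per treatment. Compare only unflagged grafts with matched controls.

The turned flanks add suspicion. On limited evidence, core polarity knockdowns spare oral and lateral neighbours and reverse aboral ones, unless Wnt3 is close. A fan unique to flush knockdown grafts could still be real.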